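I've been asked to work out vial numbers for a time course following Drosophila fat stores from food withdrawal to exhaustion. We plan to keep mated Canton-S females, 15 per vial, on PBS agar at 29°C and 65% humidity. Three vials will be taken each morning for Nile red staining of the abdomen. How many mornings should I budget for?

My first thought is to budget until the flies are dead. But that lets death stand for empty stores, under conditions that differ from normal in several ways besides fuel. If any of those differences shortens life, the record stops while the process is still going.

Here the extra differences come with the PBS, which supplies mostly sodium chloride and no trace metals. I could budget for a few mornings, see droplets shrinking consistently in every vial, and still understate the life of the reserves by days. Females do last longer on the mineral base of the holidic diet, although the evidence is limited and the reason unknown.

So the medium has to be settled first. I'll use 2% agar with the holidic salts, trace metals and buffer, and transfer every second day. Survival can then reach about ten days at the upper end. Sampling through day seven takes 21 vials, plus three for baseline and spares for deaths, which I'll estimate from a pilot on mineral, PBS and water agar. That schedule should catch the late decline of oenocyte droplets and the small droplets that appear in the adjacent fat body after about day five.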